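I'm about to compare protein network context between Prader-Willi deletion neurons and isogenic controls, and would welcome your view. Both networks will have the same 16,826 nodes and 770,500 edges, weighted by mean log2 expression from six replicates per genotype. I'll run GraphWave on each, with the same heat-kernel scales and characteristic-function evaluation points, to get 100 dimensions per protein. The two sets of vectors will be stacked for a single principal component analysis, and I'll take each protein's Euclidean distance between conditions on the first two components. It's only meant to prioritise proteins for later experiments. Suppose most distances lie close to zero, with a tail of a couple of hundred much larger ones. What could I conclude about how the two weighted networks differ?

The comparison depends on whether anything besides the edge weights could move a protein between the two embeddings. One candidate is computational randomness, since methods based on random walks and training can produce different coordinates on each run. GraphWave, however, calculates heat diffusion and evaluates its characteristic function deterministically. With the same scales and evaluation points, each coordinate has the same meaning in both networks, and identical inputs give identical vectors to numerical precision. The single PCA then applies the same projection to both sets, so any arbitrary sign or rotation leaves the distances unchanged. Randomness cannot plausibly create the tail.

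A second consideration is that shared topology does not make all proteins equally sensitive. A protein with few partners may move further for a given weight change, particularly if those partners have low, noisy expression. This could reorder candidates appreciably, so degree and expression are worth viewing alongside the ranking. The movement would still reflect a real difference between the two weighted networks, which is the question being asked.

Finally, two components can miss changes along the other 98 directions. Neighbouring GraphWave coordinates are strongly correlated, so a few components probably capture much of the variation, and the full-dimensional distances provide an easy check. Projection can only shorten a distance, so it could hide some candidates but cannot manufacture large ones.

The reasonable conclusion is that most proteins have very similar weighted network context along the two dominant axes, while a couple of hundred show much larger changes in local diffusion structure arising from the expression weights. Those proteins are a sensible shortlist for later experiments. They need not be differentially expressed themselves, and several may share one altered neighbour. Since the edges are fixed, the result describes reweighting of existing interactions, with its biological importance left for the follow-up to establish.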